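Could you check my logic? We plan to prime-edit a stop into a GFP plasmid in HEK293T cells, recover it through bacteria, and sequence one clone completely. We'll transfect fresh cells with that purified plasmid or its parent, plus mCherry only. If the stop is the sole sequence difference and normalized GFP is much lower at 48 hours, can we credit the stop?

Yes, although this resembles a risky comparison, in which one group receives both a change and the tool that makes it. The tool's side effects then get attributed to the change. During prime editing, a nickase sent to a reporter can lower protein without editing or lowering mRNA, inflating apparent efficiency against a non-targeting guide.

That requires a targeted nickase to reach the copies being measured. Yours will be new copies made in bacteria, expressed in cells that never receive an editor. Transfect equal amounts of comparably prepared plasmids, replicate the comparison, and report the drop in GFP relative to mCherry as the effect of the stop codon.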